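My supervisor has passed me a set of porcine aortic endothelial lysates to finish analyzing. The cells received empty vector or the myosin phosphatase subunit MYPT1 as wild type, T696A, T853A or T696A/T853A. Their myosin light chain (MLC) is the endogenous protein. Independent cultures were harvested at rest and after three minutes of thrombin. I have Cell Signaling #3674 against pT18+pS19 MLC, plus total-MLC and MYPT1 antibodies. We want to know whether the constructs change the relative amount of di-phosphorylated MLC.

The alanine substitutions are all in MYPT1, so the MLC in every lane retains both T18 and S19. That determines how I can read this blot.

I would be concerned if MLC itself were mutated. On immunoblots, #3674 recognizes MLC S19A carrying only pT18, so a light chain mutant panel gives bands for wild type and S19A, but none for T18A or T18A/S19A. Such a panel needs validation for each mutant and assay. My samples contain no S19A protein. Native mono-phosphorylated MLC mostly carries pS19, and in native lysates from these cells the antibody recognizes the di-phosphorylated form. An ordinary western will answer the question.

1. I will load equal amounts of protein on standard SDS-PAGE gels, keeping each replicate's resting and stimulated samples together with its vector controls.
2. I will blot for MYPT1 to confirm that the constructs are expressed at comparable levels, since unequal expression could resemble an effect of a mutation.
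3. I will probe matched membranes with #3674 and the total-MLC antibody, using exposures within the linear range.
4. I will subtract local background and divide each phospho-MLC density by the corresponding total-MLC density.
5. I will express those ratios relative to the stimulated vector sample on the same blot. Resting signals may be too faint to make a stable denominator.
6. I will compare each mutant with wild-type MYPT1 across the independent cultures, showing the individual values and their spread for both resting and stimulated conditions.

A higher ratio will mean more di-phosphorylated MLC relative to total MLC, and a lower ratio will mean less. These values describe relative changes and do not give the percentage of molecules modified, which is fine for what we were asked. I will label the band pT18+pS19 MLC and start the gels this afternoon.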